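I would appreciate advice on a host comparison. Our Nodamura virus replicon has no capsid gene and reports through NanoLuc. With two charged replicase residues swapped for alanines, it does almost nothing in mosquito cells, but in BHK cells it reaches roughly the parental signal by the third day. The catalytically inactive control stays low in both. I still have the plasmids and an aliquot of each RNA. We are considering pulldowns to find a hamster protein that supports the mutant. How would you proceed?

Sequence the replicon RNA from the BHK cells before doing any pulldowns. NanoLuc reports whichever genome is being copied. An error-prone polymerase can regenerate wildtype, which may dominate within 48 to 72 hours without leaving the cell. Residues needed in both hosts would then appear necessary in only one.

1. Set aside some input RNA. Transfect both lines with the mutant, parent and inactive control, and collect paired RNA and reporter samples at 4, 12, 24, 48 and 72 hours.
2. Digest template DNA, then amplify across the substitutions by RT-PCR from the input and every condition with signal. A reaction without reverse transcriptase should give no product.
3. Sanger sequence the products and open the traces, since automatic calls conceal mixtures and partial revertants. At each engineered base, calculate wildtype fraction = wildtype peak height / sum of peak heights. You may miss anything below roughly 10 to 20 percent.
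4. Measure replicon RNA by RT-qPCR. Unless it clearly exceeds the inactive control, residual input may swamp the new copies, so use a later harvest or sequence the negative strand.
5. If wildtype gains over time, record reversion and stop treating those readings as mutant fitness. The substitutions are costly in BHK cells as well. Repeat from a new, verified single colony, because trace parental contamination behaves similarly and is especially plausible when several bases must change back.
6. If the alanines persist, cover the entire replicon with overlapping amplicons to look for compensatory mutations.
7. Accept tolerance only with a stable sequence and an early rise matching the parent. Then compare parental amplification between lines, since a general defect could sink below detection in the weaker host.

Evidence for such takeovers is limited and does not establish how often they occur or why hosts differ. Your own traces will help decide whether there is a hamster factor worth seeking.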